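How much can a living system lose before we notice? Bloodstream trypanosomes use an enzyme to keep their mitochondrion electrically charged, yet they can lose most of it and still grow and stain normally. Restrict the enzyme's fuel supply and the weakness emerges, possibly because the few remaining copies cannot cope.

Or take tumour cells, whose culture medium activates blood vessel cells. Silence one secreted signal, and undiluted medium may work as well as ever, probably because leftover signal and other factors still saturate the response. The difference appears on dilution. In both cases, a remnant seems sufficient to produce the whole visible effect.

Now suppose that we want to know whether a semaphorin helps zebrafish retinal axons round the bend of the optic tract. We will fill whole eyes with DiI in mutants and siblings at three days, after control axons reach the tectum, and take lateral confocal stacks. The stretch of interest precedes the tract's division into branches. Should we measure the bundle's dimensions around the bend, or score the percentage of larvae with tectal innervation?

Notice that the second option turns a multitude of separate journeys into one yes or no. Once enough succeed to give a yes, further successes add nothing, and losing them subtracts nothing. The axons that arrive correspond to the parasite's remaining enzyme, or the leftover signal, and innervation corresponds to growth or vessel activation. We might call a useful cue irrelevant.

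Those other experiments are rescued by making the test harder. We can instead look directly at how much tract survives. In Xenopus, many axons often stall at a turn while their neighbours arrive normally, and we should check for that in fish. So take the first option. Divide the greatest width beyond the bend by the width at the bend, on blinded images. End the search at a landmark before the branches, which would make the ratio unreliable. If mutants score below siblings, verify that the bundle really narrows and that axons terminate at the bend.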